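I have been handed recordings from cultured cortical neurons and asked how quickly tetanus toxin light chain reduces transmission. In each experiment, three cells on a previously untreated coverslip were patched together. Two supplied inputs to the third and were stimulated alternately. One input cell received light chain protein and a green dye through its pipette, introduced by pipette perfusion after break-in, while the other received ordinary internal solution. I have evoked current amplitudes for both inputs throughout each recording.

Can I trust the unlabeled input as a control? I would doubt it if the light chain had come from a virus added to the dish. Neurons can then express enough enzyme to cleave VAMP2 without showing any reporter, so some apparently normal neighbors are silent. That design calls for comparing labeled synapses with labeled synapses in sister cultures given a reporter-only virus.

Here, though, the protein went through a sealed pipette into one chosen cell. Nothing on the coverslip carries a gene for it, and each response is assigned to its source by the electrode that triggered it. Dye brightness plays no part in deciding which input was treated. The neighboring input is a sound control, with the advantage of sharing the same postsynaptic cell.

I will normalize each input to its own baseline, plot the ratio of treated to control amplitude against time, and find when that ratio falls to one half. I will apply our usual series resistance criteria and count each recording once. No additional cultures are needed.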